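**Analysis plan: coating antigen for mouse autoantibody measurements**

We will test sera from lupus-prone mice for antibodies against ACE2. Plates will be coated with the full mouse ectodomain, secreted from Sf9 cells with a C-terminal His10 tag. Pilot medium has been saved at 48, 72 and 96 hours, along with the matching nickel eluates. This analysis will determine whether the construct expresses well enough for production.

Expression will be judged from the medium, because eluate yield counts only molecules that remain tagged. Human ACE2, a zinc carboxypeptidase, can strip its own C-terminal tag before harvest, making good secretion resemble failure. We will check whether the mouse protein does likewise.

Each sample will be blotted for mouse ACE2 and for His, with positive controls, and interpreted as follows.

1. If both signals are strong, we will retain the construct and harvest when tagged protein is highest.
2. If both are weak, we will work on expression.
3. If ACE2 is strong but His is weak, we will infer tag loss and place tryptophan at the position aligning with human T371.

The substitution is our preferred remedy because coating antigen requires no activity. In human ACE2, T371W closes off the substrate pocket and allows about 10 mg/L, whereas tag protection by EDTA allows 1 mg/L at most. Production cultures will therefore contain no EDTA.

Before testing sera, we will measure the mouse mutant's actual yield, confirm dimerization and compare its recognition by control antibodies with that of wild type.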